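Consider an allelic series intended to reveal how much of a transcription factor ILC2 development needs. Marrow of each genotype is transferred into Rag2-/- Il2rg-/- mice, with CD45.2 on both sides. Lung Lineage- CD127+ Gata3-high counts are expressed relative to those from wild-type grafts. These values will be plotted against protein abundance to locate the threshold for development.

Each count equals D + H, where D is donor output and H represents immature host cells sharing that phenotype. The plotted value is therefore (D + H)/(W + H), with W denoting wild-type output. When D is zero, any H keeps the curve positive and disguises the threshold.

Those host cells lack ST2 and CD25, so demanding both removes H, leaving the ratio of mature donor outputs. Set that gate against equally conditioned, untransplanted hosts, verifying near-zero counts. H is undetectable in some laboratories, so measure yours before fitting.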